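How do you know that a control does nothing? A decayed stock of the nitric oxide donor S-nitrosocysteine looks like a perfect blank. Yet in brain sections it can almost silence receptor responses, including one that fresh donor strengthens, probably through its breakdown products.

Or take D-serine, which yeast cannot use in place of the nutrient L-serine. At high doses it too prolongs their survival, for unknown reasons, so L-serine looks less helpful beside it. Both controls lack one known activity and get credited with having none. That brings me to your project.

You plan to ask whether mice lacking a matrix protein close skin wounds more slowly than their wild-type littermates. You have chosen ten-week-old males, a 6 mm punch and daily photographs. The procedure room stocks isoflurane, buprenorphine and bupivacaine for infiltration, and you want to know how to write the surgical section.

Whatever you inject into that skin becomes part of your baseline. An agent chosen for one action may have others, and if these make normal animals resemble mutants, the contrast fades. Bupivacaine could be your D-serine, although it would go into both groups, so both need a comparison without it.

At the wound site, it can delay closure for days after the numbness ends and wipe out the wild type's lead, even though wounds finish closing on schedule. You might dismiss a gene that matters. Laboratories disagree about this effect, so build in a test.

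Randomise each genotype to bupivacaine or saline in the same sessions. Agree on other pain relief for every mouse with the vet, remembering that systemic drugs may affect healing too. Analyse days 0–5 separately, looking for slower wild types and a smaller genotype gap under bupivacaine. Please don't call the gene dispensable from the bupivacaine curves alone.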